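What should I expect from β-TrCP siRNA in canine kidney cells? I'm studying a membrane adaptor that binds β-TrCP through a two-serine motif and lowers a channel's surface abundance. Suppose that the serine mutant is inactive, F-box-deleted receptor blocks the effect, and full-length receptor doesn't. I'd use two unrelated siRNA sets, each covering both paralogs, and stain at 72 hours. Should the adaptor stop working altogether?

Off-target silencing is what most people will mention, but your two unrelated sets give you a reasonable check on that. The weak point in the prediction is that both of its premises involve making one patch of protein unavailable. Anything that normally binds the patch may be lost, whether you rewrite it or bury it, so you learn that it matters without learning who needs it.

Your serine substitutions rewrite the adaptor's motif, and the truncated receptor buries it. Full-length receptor might come off too quickly to interfere, although that explanation is untested. By contrast, siRNA leaves the motif exposed. The activity could therefore be abolished, reduced or intact, and expecting complete loss gives the ligase more credit than it has earned.

For HIV-1 Vpu, which docks on the same receptor, activity against tetherin can survive siRNA, yet knockout can eliminate almost all that depends on the motif. Labs' results are mixed and may not carry over to your adaptor, so find out in your own cells.

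For now, your premises support only motif dependence. When you run the siRNA, quantify both paralogs and confirm that a known β-TrCP-dependent process fails. Divide surface channel with adaptor by that without it in every condition, since depletion alone can double a membrane protein's baseline. Compare that ratio with one and with the control-siRNA ratio. If activity remains, write "persists after knockdown". Then knock out both paralogs and compare wild-type adaptor with the serine mutant. If the ligase is required, they should become indistinguishable, and adding the receptor back should separate them again.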